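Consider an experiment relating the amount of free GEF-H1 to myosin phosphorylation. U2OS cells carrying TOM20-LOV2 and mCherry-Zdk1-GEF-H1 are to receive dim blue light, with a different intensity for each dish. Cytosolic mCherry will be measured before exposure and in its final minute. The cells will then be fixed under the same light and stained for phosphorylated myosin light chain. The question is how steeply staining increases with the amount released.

This design requires graded release, which the plain TOM20-LOV2 anchor provides. The choice of anchor needs more thought when cells must recover in darkness, because released GEF-H1 often remains in the cytosol after prolonged illumination. In that kind of work, a lasting response can be interpreted only after cargo return has been confirmed in the same cell.

Here the cells are fixed while still illuminated. There is no recovery period, and a cell's ability to recapture its cargo never enters the measurement. Changing anchors or screening for recovery would add work without improving the answer.

Use epifluorescence to measure mCherry in a patch of cytosol that avoids the nucleus and mitochondria-rich areas. Subtract the background, and take the increase over the pre-exposure value as the measure of release. Keep acquisition settings and exposure duration constant among dishes, and include an unilluminated dish to establish resting phosphorylation. After staining, locate the same cells again.

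Keep the plain anchor, and plot staining against release for all cells that meet ordinary imaging standards.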